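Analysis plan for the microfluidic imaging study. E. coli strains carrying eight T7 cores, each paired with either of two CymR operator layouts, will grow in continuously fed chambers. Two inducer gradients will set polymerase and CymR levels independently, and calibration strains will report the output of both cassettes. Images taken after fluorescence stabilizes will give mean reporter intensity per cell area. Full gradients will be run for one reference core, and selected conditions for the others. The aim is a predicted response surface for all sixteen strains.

Model. We will fit G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, where R is CymR level and x = T/K_A is polymerase level over the core's activation constant. The last term represents leak that persists at saturating repressor. It stays outside the fraction because it keeps growing after activation saturates. Treating residual fluorescence as a fixed imaging offset would overpredict repression for strong cores and polymerase-rich chambers.

Estimation. Polymerase-free controls for every strain will give β, including any host promoter activity. The reference gradient without CymR will give α, m and the reference K_A, with m unconstrained. Unrepressed chambers at subsaturating polymerase will give the remaining K_A values. Each operator layout will receive its own K_R, n and δ from a CymR gradient at fairly strong drive, with δ = (floor − β)/x. We will accept a plateau only where calibrated CymR is still increasing.

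Validation. We will withhold a very different core and a second polymerase level, the latter being the less established transfer. Within each layout, floor minus β should be proportional to x. Prediction errors will be assessed on a log scale.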